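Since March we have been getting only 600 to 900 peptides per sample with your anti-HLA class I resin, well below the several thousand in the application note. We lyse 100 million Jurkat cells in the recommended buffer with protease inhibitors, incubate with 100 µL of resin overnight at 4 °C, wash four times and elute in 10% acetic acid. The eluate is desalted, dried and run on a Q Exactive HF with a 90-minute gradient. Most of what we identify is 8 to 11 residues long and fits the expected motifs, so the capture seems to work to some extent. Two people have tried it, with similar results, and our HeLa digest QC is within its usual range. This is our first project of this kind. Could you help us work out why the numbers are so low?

Your lengths and motifs show that capture is specific. My first suspects are modest class I expression in Jurkat and settings carried over from tryptic proteomics, which a HeLa QC would not expose. I would check these in order:

1. Compare your cells with those in the application note. B cell lines such as JY express considerably more class I. Running 100 million alongside Jurkat is the most informative test, and if only JY performs well, scale Jurkat to 300 to 500 million.
2. Review the method today. Allow charges 1+ to 3+, use 100 to 120 ms MS2 injection times, and inject a third to half of the sample. Search without enzyme specificity for 8 to 14 residues, with rescoring and no protein-level FDR filter.
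3. Reduce cleanup losses. Load C18 in 0.1% TFA, elute with about 30% acetonitrile to leave proteins behind, use low-binding tubes and avoid prolonged drying. C18 can still lose polar peptides and carry over detergents and polymers that suppress ionisation. If early eluters are scarce or you see ladders spaced by 44 Da, compare it with a hydrophilic interaction (HILIC) tip on a split eluate, as clean samples may gain little.
4. Blot input, flow-through, eluate and eluted resin for heavy chain. Poor depletion calls for more resin, while heavy chain left on the resin calls for repeated elution. Good recovery points to cleanup or acquisition.

If JY also performs poorly, send us the blot, a raw file and your resin lot number, and mention whether March was your first attempt or a drop from better results. A drop would justify trying a fresh lot.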